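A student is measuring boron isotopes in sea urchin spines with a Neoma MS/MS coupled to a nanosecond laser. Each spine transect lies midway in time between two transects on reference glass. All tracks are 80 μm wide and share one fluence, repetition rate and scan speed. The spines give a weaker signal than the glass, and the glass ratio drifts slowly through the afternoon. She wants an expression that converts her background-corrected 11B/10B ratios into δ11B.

Write each measured ratio as r = R × K(t) × L, where R is the true ratio, K(t) is the drifting instrumental mass bias, and L is any bias from ablation.

For slow drift, the mean of the two glass readings carries the same K as the spine between them. Dividing therefore gives:

r_spine / mean(r_glass) = (R_spine / R_glass) × (L_spine / L_glass).

The last factor matters when the carbonate beam is wider than the glass beam. On this instrument it then tends to exceed one, raising δ11B, although plasma loading predicts a fall. Here all tracks are 80 μm wide and the other settings are shared, so the factor can be taken as one. This does not require equal signals or equal ablated masses.

By definition, R = R_zero × (1 + δ/1000), where R_zero is the ratio defining the scale. Substituting gives the ordinary bracketing equation:

δ_spine = (1000 + δ_glass) × r_spine / mean(r_glass) − 1000.

She can apply it as it stands, using the accepted δ_glass, and make the routine accuracy check against a secondary carbonate.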